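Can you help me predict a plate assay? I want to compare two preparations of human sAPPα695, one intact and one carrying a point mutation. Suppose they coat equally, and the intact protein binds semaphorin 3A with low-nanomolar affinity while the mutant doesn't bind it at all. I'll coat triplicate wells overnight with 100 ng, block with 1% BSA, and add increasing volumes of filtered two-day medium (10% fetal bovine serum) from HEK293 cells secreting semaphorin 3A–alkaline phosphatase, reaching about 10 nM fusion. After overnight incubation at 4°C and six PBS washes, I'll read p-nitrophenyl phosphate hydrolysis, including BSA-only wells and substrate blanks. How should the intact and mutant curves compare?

Let's start with what alkaline phosphatase fusion assays were built for: a secreted ligand, used straight from medium, binding an immobilized partner tightly enough to survive washing. We have those properties here. Semaphorin 3A is secreted and dimeric, so low-nanomolar binding, helped by two-point attachment, should survive six prompt washes. Our 100 ng coat is roughly 1.4 pmol, and even a few percent remaining active would capture enough enzyme to read easily.

We also rely on the retained phosphatase being the fusion. Serum and HEK293 cells contribute their own, so could those fool us? They would have to stick through blocking and washing in amounts rivalling a highly active, specifically captured reporter. To create a false difference, they would also have to distinguish two proteins differing by one residue. Neither is likely, and the BSA and mutant wells will reveal general sticking. Phosphate from PBS inhibits the reporter, but draining well leaves a small residue that affects all wells alike.

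So we expect the intact curve to rise with added medium and bend towards a plateau, while the mutant stays near the BSA-only wells, perhaps with a shallow linear rise. For a Kd of 1–3 nM, 10 nM fusion gives roughly 75–90% occupancy, so we may not see a completely flat top. We should keep the final volume constant with control medium, read while colour development is linear, and subtract the BSA signal at each dose. The mutant should then lie near zero, and the intact curve should give an apparent affinity in the low-nanomolar range.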